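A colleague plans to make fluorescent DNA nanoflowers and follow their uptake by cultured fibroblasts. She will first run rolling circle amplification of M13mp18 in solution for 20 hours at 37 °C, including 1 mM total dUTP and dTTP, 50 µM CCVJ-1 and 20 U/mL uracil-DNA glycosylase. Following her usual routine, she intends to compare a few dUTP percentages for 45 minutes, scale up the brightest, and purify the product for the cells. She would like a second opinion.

The 45-minute comparison will choose the wrong mix. In this reaction, high dUTP shines brightest for around 100 minutes, but fractions under 2% come out ahead over long incubations.

She should follow 0, 1, 10 and 100% dUTP, at the same 1 mM total, for all 20 hours, and judge them by their final signal above the dUTP-free control. The ranking inside cells remains unknown, so she should check visibility there separately. For the synthesis, she should plan on 1% dUTP and scale up once the 20-hour reading confirms it.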